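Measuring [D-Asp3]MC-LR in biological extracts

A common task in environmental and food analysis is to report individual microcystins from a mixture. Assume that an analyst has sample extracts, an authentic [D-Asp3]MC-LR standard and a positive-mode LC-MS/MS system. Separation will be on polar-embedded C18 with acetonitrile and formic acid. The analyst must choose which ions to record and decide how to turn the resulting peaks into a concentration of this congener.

Most analysts would match the retention time and integrate 981.5 → 135.08. In some samples this overstates the analyte, because isomers lacking an Adda backbone methyl overlap it and share both ions. Even a tiny share of total microcystins can outweigh a scarce analyte. An ion ratio is no guarantee, since its success depends on the ions chosen.

These dmAdda variants occur in engineered E. coli extract but are undetected in cultured Microcystis aeruginosa PCC 7806, and their usual environmental levels are unknown. Whatever the sample or column, therefore, inject a real extract alongside the standard. Require 539.3, 375.2 and 599.4 to identify the analyte. Then inspect 553.3, 361.2 and 585.3 beneath it. If all three climb together beyond what the standard shows, the variants are there.

The first candidate for selective quantitation is 539.3, qualified by 375.2. Both are weak at low concentrations and need local validation, including quantitation limits. Because [Dha7]MC-LR also yields 539.3, verify its separation with a standard.

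A negative check with adequate sensitivity supports the usual transition. After a positive one, report summed isomers until a selective transition is validated.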